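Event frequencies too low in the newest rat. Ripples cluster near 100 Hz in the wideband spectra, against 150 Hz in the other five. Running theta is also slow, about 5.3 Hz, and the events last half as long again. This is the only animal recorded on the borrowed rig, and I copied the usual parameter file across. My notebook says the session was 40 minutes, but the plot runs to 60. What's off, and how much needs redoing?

The sampling rate in your copied parameter file is almost certainly wrong. If the borrowed rig sampled 1.5 times faster than the file says, for example at 30 kHz instead of 20 kHz, 40 minutes would stretch to 60. Correcting that puts ripples at 150 Hz, theta at about 8 Hz and durations back to normal. The raw recording should be fine, so only this rat's processing needs redoing.

1. Confirm the rate in the rig's own header or settings file. Failing that, divide the raw samples per channel by 2,400 seconds and ask the owner to confirm the nearest standard setting.

2. Check the channel count, channel map, microvolts per bit and hardware filters too, since these may also differ from yours.

3. Back up the old outputs, correct the parameter file and regenerate the LFP from raw data for every session on that rig.

4. Rerun filtering, sleep scoring, ripple detection and spectra. Rescaling the existing results isn't enough, because a nominal 100 to 250 Hz filter actually passed 150 to 375 Hz, and your duration limits were off too, so different events will be selected.

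5. Redo alignment to video or stimuli, then any group statistics that include this rat. If you sorted spikes, times stored as sample numbers remain valid, but I'd rerun the sort because its filters and refractory windows used the wrong rate.

Try one session first and check that it runs to 40 minutes, with theta lining up with running. To prevent a repeat, have the pipeline read the rate from the acquisition metadata.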